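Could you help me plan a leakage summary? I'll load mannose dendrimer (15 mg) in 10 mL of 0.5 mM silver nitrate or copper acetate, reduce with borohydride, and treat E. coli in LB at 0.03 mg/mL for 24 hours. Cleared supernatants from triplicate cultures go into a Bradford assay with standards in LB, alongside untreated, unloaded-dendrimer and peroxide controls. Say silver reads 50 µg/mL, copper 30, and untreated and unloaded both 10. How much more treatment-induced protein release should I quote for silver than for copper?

The comparison needs the background removed first. Untreated and unloaded cultures both read 10 µg/mL, so silver adds 40 µg/mL and copper adds 20.

One concern is that the metals might contribute to the Bradford signal, which the unloaded dendrimer would not reveal. However, your preparation is 1.5 mg/mL dendrimer, so dosing at 0.03 mg/mL dilutes it fiftyfold and leaves at most about 10 µM metal, or roughly 1 µg/mL silver and 0.6 µg/mL copper. After clearing and dilution into reagent, that is very unlikely to mimic tens of µg/mL of protein at 595 nm. Your standards in LB account for the medium's background.

The treatments could also leave different amounts of biomass after 24 hours. That would matter for a claim about leakage per cell, but it does not change the measured release per volume of culture.

I would quote twice as much treatment-induced protein release for silver as for copper: 40 versus 20 µg/mL above control, a difference of 20 µg/mL. Describe it as net supernatant protein at 24 hours and equal dendrimer dose.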